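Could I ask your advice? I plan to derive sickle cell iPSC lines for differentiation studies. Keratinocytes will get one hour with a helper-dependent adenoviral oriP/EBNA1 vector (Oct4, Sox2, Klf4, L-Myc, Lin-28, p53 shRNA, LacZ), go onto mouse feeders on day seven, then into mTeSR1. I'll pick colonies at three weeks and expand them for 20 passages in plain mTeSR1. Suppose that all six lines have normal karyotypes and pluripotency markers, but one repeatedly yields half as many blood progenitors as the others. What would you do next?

My first reading is ordinary variation between clones. Even iPSC lines from one donor differ in epigenetic state, growth and response to differentiation signals, and a reproducible twofold difference in blood progenitor yield is unremarkable. Normal karyotypes and pluripotency markers don't promise equal performance in any one lineage.

What would make me read it differently is retained vector. The oriP/EBNA1 system lets the DNA replicate as an episome, and continued expression of Oct4, Sox2 or the p53 shRNA could interfere with differentiation. For that to explain your result, though, a substantial share of the cells in that line would still need to carry and express it.

How likely is that? These episomes are typically lost at a rate of several percent or more per division, and you have no drug selection to maintain them. Three weeks of reprogramming followed by 20 passages gives roughly 70 to 100 divisions. Even at a modest 5% loss per division, only about 1 to 3% of cells would remain positive, far too few to halve the yield. The viral sequences also tend to be silenced in pluripotent cells, and adenoviral DNA rarely integrates. A rare clone could escape all that, and the usual vector PCR at banking would pick it up, but a twofold difference gives me little reason to suspect one.

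So I would bank all six and proceed with at least three of the five comparable lines, using matched passages and differentiating them side by side. Record the sixth as a lower-yielding line, and start with about twice as many cells if you need it. If yield is itself an outcome, keep that line in the analysis so you don't understate the variation. Ordinary clonal variation is the reading that holds, and I would get on with the differentiation studies.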